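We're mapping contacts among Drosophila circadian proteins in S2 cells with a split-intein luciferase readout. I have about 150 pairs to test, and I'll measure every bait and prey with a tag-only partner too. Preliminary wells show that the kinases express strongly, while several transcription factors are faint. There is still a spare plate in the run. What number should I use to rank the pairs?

The usual choice is pair signal S divided by the tag-only product, B × P, but background can increase much more slowly than that product, so division would unfairly sink your kinases. Fill the spare plate with dozens of pairings with unrelated proteins, spanning your candidates' B × P range, and include their tag-only controls. Fit log S = α + β·log(B × P) to these presumed negatives only. Then rank your circadian pairs by log S − α − β·log(B × P), which is their height above the background you actually measured.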